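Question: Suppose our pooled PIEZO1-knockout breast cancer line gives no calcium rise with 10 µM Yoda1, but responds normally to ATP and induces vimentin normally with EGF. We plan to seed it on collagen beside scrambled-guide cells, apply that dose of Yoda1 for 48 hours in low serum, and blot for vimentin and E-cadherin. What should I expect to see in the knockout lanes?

Best answer: Many would wonder whether editing had left the cells generally unresponsive, but the ATP and EGF responses answer that.

The harder issue is that you are forecasting two days of biology from a few minutes of signal. A quick assay shows that one action of a compound has gone. It leaves open what else the compound might do given time. So predicting unchanged bands from absent calcium could overestimate channel dependence, and you might then discard a good knockout because vimentin still rises.

Expect either complete or partial loss of the response, and commit to neither. Findings vary among labs for untested reasons. Removing PIEZO1 often prevents Yoda1's slow effects, even four days out, yet these two protein changes can be only moderately reversed in a pool whose calcium response is gone.

To find out which applies, give each genotype its own 48-hour vehicle, compare baselines, and repeat independently at least three times. Add lower doses and a three-hour SERPINE1 mRNA sample, since early transcripts may show clearer dependence. Separately for each marker, express the knockout's log fold change as a fraction of the control's, with an uncertainty interval. Assign PIEZO1 only the share that disappears. Should some response remain, genotype the pool and test validated null clones, which should distinguish surviving functional cells from off-target activity.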